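Cells loaded with the drug dobutamine can release it more slowly when sumatriptan is added outside, although a second substrate is expected to accelerate their transporter, OCT1. Possibly sumatriptan collects inside and takes up the exit sites.

A sparsely expressed, tagged splicing factor can scarcely accumulate at DNA damage until splicing is inhibited, probably because its regular work leaves few molecules free. In each case, a process appears weak when a rival may be holding what it requires.

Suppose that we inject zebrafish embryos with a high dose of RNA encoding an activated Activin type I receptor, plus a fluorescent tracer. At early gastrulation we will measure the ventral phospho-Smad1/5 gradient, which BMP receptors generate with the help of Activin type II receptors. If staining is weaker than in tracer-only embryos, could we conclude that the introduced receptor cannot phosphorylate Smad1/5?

| Role | Transport | Nucleus | Embryo |
|---|---|---|---|
| Limited resource | OCT1 | Splicing factor | Type II receptors |
| Rival | Sumatriptan | Splicing | Introduced receptor |
| What reads low | Export | Recruitment | Endogenous BMP signal |

A large loss of endogenous signal could conceal real direct phosphorylation, so the conclusion would not follow.

An overexpressed, activated receptor can inhibit a parallel pathway. The fly counterpart, Baboon, raises phospho-Mad in cultured cells yet lowers it in the wing pouch, probably by monopolising a shared type II receptor. In fish, this is a suspicion to test.

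Predict loss and direct output separately, examining bright ventral cells for the first and dim dorsal cells for the second. Then hold the activated receptor's dose constant and co-inject type II receptor RNA, including embryos given that RNA alone. If titration is responsible, ventral signal should recover or overshoot. Treat recovery as support rather than proof, since the added partner could also stimulate the introduced receptor.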